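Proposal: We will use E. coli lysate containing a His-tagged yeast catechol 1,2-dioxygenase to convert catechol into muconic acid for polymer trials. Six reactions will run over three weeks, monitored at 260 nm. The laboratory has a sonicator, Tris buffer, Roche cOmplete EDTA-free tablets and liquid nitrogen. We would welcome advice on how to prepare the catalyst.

Review: A three-week schedule invites you to preserve one batch and treat it as new. Yet conventional heating or freezing can disable a delicate component while the bulk looks unchanged. Heat-inactivated serum, for instance, yields less of the complex between the signalling protein Wnt3a and its serum carrier, probably because the carrier is damaged.

Your delicate component is the catalyst itself. Liquid nitrogen destroys the activity of one yeast version, whose crude extract also loses about half in a day at 4°C, and yours may behave similarly. Chemical protection carries a separate hazard that temperature arguments wouldn't predict: the cOmplete tablets leave that version only about 6% of its activity, by an unknown mechanism. You could abandon a workable process over poor conversion.

Please specify fresh cells for each reaction, lysed cold near pH 7.5 without tablets or EDTA and used promptly, unfrozen. Check each lysate with 0.5 mM catechol. If a batch made with tablets contains soluble but inactive enzyme, remake it without them before investigating iron loading.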